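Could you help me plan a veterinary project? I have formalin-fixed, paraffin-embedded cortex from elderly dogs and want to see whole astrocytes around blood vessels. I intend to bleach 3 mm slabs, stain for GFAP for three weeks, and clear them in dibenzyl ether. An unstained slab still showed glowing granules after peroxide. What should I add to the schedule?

Add a copper quench straight after bleaching and washing, before any antibody. Soak the slabs for three hours, protected from light, in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5. Follow with two hour-long PBS washes and another overnight. The effect should outlast your three-week stain. Saving copper until afterward, as slide protocols do, risks suppressing GFAP labeling too.

This advice comes from human tissue, and labs' experiences differ. Image matched canine pieces with and without copper identically, including no-primary controls, and confirm that background drops while astrocyte signal above background holds.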